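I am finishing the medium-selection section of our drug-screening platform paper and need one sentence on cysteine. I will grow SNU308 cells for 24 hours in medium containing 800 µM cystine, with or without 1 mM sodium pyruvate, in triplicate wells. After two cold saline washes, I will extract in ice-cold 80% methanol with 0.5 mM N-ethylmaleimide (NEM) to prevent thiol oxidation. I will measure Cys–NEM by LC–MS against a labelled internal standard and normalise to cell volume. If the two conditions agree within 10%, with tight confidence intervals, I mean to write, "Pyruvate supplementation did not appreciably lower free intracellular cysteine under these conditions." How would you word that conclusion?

The sentence concerns free cysteine in living cells, whereas the measurement is Cys–NEM formed during extraction. The two are equivalent only if cysteine is neither lost nor released between washing and derivatisation.

Loss is reasonably controlled. Cold saline removes extracellular material with little time for efflux, and residual cystine has no thiol to react with NEM. Reagent supply should be adequate, since half a millilitre of extractant contains 250 nmol of NEM against roughly tens of nanomoles of soluble thiol per million cells. The labelled standard corrects for ion suppression, and volume normalisation handles any effect of pyruvate on growth. Tight intervals within the 10% margin would therefore establish similar Cys–NEM levels.

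Release is harder to dismiss because the treatment itself reacts with the analyte. Pyruvate condenses reversibly with cysteine to form a hemithioketal and then a thiazolidine. Abundant cystine and 1 mM pyruvate favour this chemistry, so supplemented cells could hold some of their cysteine as adducts. NEM removes free thiol essentially irreversibly, pulling those equilibria back towards cysteine, which is then trapped and counted. Cold may slow ring opening, but nothing stated shows that it prevents release throughout extraction and sample handling.

This matters particularly for a null result. Cells with 100 units of free cysteine could give the same signal as cells with 60 free units and 40 released during processing. Neither replication nor the internal standard would reveal the difference. Agreement could thus reflect an unchanged free pool or a real decrease concealed by the assay.

Write: "Pyruvate supplementation did not appreciably lower intracellular cysteine recovered as Cys–NEM under these conditions; this measurement may include cysteine released from reversible pyruvate adducts during extraction." The data would firmly support that wording. Masking is a chemically credible risk of unknown size, so omit the claim about free cysteine.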